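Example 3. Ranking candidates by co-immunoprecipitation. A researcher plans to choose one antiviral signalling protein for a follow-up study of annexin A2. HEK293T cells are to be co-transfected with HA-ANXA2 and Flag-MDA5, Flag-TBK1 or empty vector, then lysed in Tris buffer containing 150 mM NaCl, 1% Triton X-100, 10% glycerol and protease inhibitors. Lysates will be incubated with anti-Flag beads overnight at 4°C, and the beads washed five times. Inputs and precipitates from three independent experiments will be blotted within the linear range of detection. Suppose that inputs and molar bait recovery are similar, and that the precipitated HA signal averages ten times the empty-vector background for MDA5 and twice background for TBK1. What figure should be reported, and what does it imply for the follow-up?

Anti-Flag beads capture the bait along with whatever remains associated through washing, while the empty-vector sample measures how much HA-ANXA2 sticks without bait. With similar inputs, similar molar bait recovery and linear detection, the HA signals can be compared directly.

Could overexpression or the tags be creating the MDA5 association? High concentrations do favour weak binding, which would matter if the claim were that an endogenous complex exists. Here the aim is only to choose a candidate. Both baits carry the same tag, are recovered in similar amounts and meet the same amount of ANXA2, so those shared conditions do not readily explain the preference for MDA5. Behaviour at natural levels is a question for the follow-up itself.

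The researcher should report tenfold enrichment over empty vector for MDA5 and twofold for TBK1, showing the three individual experiments. That is a fivefold difference in total signal, or roughly ninefold after subtracting background. MDA5 co-precipitates substantially more ANXA2 in this assay and is the candidate to take forward.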